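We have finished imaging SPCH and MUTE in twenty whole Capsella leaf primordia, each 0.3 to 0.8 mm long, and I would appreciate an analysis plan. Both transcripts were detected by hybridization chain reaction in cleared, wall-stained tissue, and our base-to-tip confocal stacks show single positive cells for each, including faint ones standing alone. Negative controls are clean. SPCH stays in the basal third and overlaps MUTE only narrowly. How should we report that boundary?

You can measure it directly from your existing stacks. A short SPCH domain deserves suspicion when it comes from a colour precipitate such as NBT/BCIP, which can reveal the crowded base while overlooking isolated cells farther out. Your detection is already amplified and fluorescent, and it picks up faint solitary cells in stacks that cover the whole leaf. There is no reason to repeat the work with tyramide.

Mark the positive epidermal cells in each channel using one consistent scoring rule, and note which carry both signals. Express each position as a fraction of the distance from base to tip. For each primordium, record the most distal SPCH cell and the interval occupied by both genes.

Graph those values against primordium length, since the boundary may shift as leaves grow. Treat primordia as your replicates and show all twenty, accompanied by a representative image and its control. You can then report that detectable SPCH is restricted to the basal third, with a narrow MUTE overlap, across the sizes you sampled.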